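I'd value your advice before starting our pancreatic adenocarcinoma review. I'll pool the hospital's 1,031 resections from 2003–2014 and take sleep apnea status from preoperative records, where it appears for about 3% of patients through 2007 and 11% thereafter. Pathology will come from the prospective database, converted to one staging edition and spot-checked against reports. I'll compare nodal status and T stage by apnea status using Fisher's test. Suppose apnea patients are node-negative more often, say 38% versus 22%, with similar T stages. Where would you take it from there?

On its face, apnea patients are about 1.7 times as likely to be node-negative, despite similar T stages. I do wonder about calendar time, since they cluster in later years, when imaging and pathology may have differed.

How much could that produce? If the two periods are roughly equal in size, about 80% of apnea patients and 50% of the others come from the later one. With that 30-point imbalance, even a 10-point rise in node negativity between periods would create only a 3-point gap. Explaining all 16 would take a rise of roughly 50 points, which isn't credible when only about 23% of the whole cohort is node-negative. Besides, more thorough node retrieval in later years would find more metastases, working against your result.

So the association holds. I'd report both percentages and the risk ratio of 1.7 (rough 95% interval 1.3–2.4), fit the usual model with age, sex, BMI, neoadjuvant treatment, node count and year, and then seek replication at another hospital.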